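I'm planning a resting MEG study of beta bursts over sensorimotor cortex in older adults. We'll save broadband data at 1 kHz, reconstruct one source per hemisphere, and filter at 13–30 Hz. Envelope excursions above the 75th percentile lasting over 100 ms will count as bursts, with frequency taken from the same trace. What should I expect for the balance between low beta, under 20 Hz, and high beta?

Best answer: You are looking for transients through a fixed spectral window, and then asking the view through that window where they came from. Brevity smears an oscillation over neighboring frequencies. A large event outside the window can therefore set off a detector, and with its center filtered away, it gets assigned to the nearest part of the band.

Sensorimotor cortex has a strong mu rhythm at around 8–13 Hz. A brief surge at 11 or 12 Hz could cross your threshold and come out as low beta. I'd suspect a balance tilted toward low beta, perhaps with a cluster just above 13 Hz, and someone with strong mu could appear to have unusually slow beta. How large the tilt would be depends on your participants and detector, so I can't give you a ratio.

A burst caught by a beta filter isn't necessarily a beta burst. To find out, use the envelope maximum as a time stamp, and read a time-frequency spectrum of the broadband source signal at that moment. Search roughly 5–45 Hz for peaks that stand clear of the background. Mu and beta can occur together, so look for a second peak before relabeling anything. Put events whose only distinct peak is outside 13–30 Hz into a separate count, report that fraction for each participant, and calculate your low-to-high balance from the events with an in-band peak.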